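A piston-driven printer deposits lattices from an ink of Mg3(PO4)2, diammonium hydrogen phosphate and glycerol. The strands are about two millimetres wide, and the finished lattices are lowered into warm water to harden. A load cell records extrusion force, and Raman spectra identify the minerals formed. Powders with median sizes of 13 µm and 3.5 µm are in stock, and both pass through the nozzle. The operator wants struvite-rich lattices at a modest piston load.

Use the coarse powder, substituting about one quarter fines only if extrusion requires it. Each struvite unit takes six waters, against one for dittmarite, and all must come from the bath. Fines apparently restrict that entry, so an entirely fine ink can yield almost no struvite and no extra conversion, even in small pieces. Flow, meanwhile, needs spare liquid, which small grains probably release by filling gaps between large ones. Both arguments lead to a mostly coarse ink. Since the mechanism is inferred, confirm the piston load and examine spectra from strand centres.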